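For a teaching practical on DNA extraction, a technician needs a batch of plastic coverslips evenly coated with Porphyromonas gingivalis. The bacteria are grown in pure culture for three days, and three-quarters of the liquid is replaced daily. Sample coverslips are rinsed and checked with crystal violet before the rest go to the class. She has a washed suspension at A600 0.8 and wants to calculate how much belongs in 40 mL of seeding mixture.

The signal equals background plus dye held by whatever survives rinsing. Suspended and loose cells are discarded, so adding bacteria helps only if more end up anchored. For this species, denser starts appear to anchor less, sometimes nothing, although that observation is unquantified and unexplained. Anchored cells remain through feeding and multiply, which lets A600 0.01 suffice. Dilution then gives stock volume = 0.01 × 40 mL ÷ 0.8 = 0.5 mL. It also follows that weak staining beneath turbid medium calls for comparing 0.003 with 0.01 before trying more cells.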